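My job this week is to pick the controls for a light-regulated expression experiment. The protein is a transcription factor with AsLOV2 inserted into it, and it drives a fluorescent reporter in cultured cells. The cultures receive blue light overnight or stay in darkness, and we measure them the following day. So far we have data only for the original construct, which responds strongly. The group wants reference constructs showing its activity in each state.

First I should make Q513L, in full-length phototropin numbering, as the dark reference. My habit would be to order C450V for dark and I532E/A536E for lit, but overnight both can keep switching by something like 20-fold, against a hundredfold or more for wild type. Both can also lose dark activity. Preventing the adduct may leave photoreduction able to signal, whereas Q513L interrupts the relay to the helix. I cannot count on C450A either.

Since labs disagree and the evidence is slim, I need to verify my own fusion. I will put the mutant, parent and factor without AsLOV2 through the actual overnight exposure, with dark partners and the full detection range. Plain cells give me the background for (dark − background)/(light − background).

I want a ratio near one together with parent-like dark output, since a broken protein would also be flat. If only the AsLOV2 constructs respond, I will suspect leftover switching before light damage. For the lit reference I will use the illuminated parent, treating I532E/A536E as a partial mimic.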